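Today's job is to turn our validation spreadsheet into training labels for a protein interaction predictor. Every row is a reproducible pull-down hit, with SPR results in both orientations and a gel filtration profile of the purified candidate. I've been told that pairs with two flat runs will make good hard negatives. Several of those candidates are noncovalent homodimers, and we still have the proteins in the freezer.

Labeling those homodimers negative could teach the model that real partners don't bind. A bait might recognize a free subunit's interface, which both runs left buried. How common that is remains unknown, so I'll test each.

I'll amine-couple each dimer lightly, pulse with 10 mM glycine for 30–60 seconds (pH 3, toward 2 if necessary), confirm that the immobilized response halves, and reinject bait. Concentration-dependent binding with clean stickiness controls earns a monomer-binding label. A halved surface that stays flat earns a negative. Anything without verified dissociation stays out of training.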